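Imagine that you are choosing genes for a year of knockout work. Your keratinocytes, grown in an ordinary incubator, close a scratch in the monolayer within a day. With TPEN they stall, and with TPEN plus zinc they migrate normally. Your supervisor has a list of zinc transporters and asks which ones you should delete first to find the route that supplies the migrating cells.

The usual move is to trust the rescue and pick zinc transporters, but you could be chasing the wrong metal. Given oxygen, TPEN steals even tightly bound Cu(I), trapping it as Cu(II), and zinc blocks that theft too. So first compare vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I), all at nontoxic doses. If PSP-2 stalls migration and loading cancels that, copper genes belong on your list. If only TPEN works despite measured copper loss with PSP-2, zinc transporters become a reasonable bet.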